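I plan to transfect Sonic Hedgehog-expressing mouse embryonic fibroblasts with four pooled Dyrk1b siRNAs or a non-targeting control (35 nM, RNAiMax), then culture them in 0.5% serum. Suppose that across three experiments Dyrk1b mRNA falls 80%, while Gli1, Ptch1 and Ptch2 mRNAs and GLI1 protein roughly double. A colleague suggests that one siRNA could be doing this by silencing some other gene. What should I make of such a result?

Your colleague's mechanism is a real one. An siRNA can repress unintended transcripts through its short seed sequence, and a non-targeting control has different seeds, so it wouldn't reveal this. Repeating the same pool would reproduce the artifact, and because Gli1, Ptch1 and Ptch2 all respond to the same pathway, their agreement shows that Hedgehog output rose without identifying the cause.

Consider what that explanation requires, though. One duplex, present at about 9 nM, would have to suppress a pathway brake such as Sufu, or several weaker regulators, enough to double output in cells already stimulated by ligand. Seed effects do occur at that concentration, but most are modest, and most affected genes have little bearing on Hedgehog signaling. Ptch1, one obvious candidate, has gone up. Meanwhile, the one gene you know is strongly depleted encodes a kinase from a family known to regulate GLI proteins. That makes the off-target account possible but less likely than the direct one.

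You might also wonder about transfection stress or a shift in your reference genes. The matched control covers the general effects of lipid and RNA, and the rise in GLI1 protein makes a qPCR normalization error a poor explanation.

I would read the result as evidence that DYRK1B restrains Hedgehog target expression in these cells, with its depletion giving about a twofold increase. Before stating that as established, test the four siRNAs separately. I would expect at least two to raise Gli1, roughly in line with their knockdown, and restoring siRNA-resistant Dyrk1b at near-normal levels should reverse the rise. If only one duplex raises Gli1 while others deplete Dyrk1b equally well, your colleague is probably right.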